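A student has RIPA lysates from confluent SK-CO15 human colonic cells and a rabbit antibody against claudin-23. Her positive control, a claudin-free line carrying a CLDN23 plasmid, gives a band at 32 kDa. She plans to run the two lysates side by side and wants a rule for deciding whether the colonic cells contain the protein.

Scoring only the 32 kDa position could produce a false report of absence. The reason follows from how a band forms.

A gel separates whatever particles remain after SDS treatment. If n subunits of mass m stay together, their apparent mass is roughly M = n × m. The control shows the case n = 1. Epithelial claudins assemble with one another, and some assemblies survive SDS, so the control leaves n unknown in her cells. Colonic claudin-23 can run near 130 kDa, giving n ≈ 130/32 ≈ 4, although mixed composition or anomalous migration could also explain that ratio.

Position therefore cannot establish identity. However, every species containing claudin-23 depends on its synthesis and should diminish when that is silenced.

She should resolve and transfer 15 to 250 kDa, image the uncut membrane, and compare a non-silencing control with two independent knockdowns at equal confluence and differentiation. Bands that fall with both count, and junctional staining should fall alongside them. This also checks the thinly supported 130 kDa position in her own line.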